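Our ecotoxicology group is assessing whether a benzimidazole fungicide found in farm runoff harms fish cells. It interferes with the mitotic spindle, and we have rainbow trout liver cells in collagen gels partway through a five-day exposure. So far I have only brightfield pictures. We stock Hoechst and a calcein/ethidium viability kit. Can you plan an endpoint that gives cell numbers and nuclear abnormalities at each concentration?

Count cell bodies, then treat the state of each nucleus as a result. Some compounds leave cells without Hoechst signal even though they exclude ethidium, and software that starts from nuclei omits those very cells. The omission can approach half with high-dose FDI-6, but that is thin grounds for predicting trout cells. Run a pilot, and use ordinary nuclear segmentation only if almost every body has one nucleus at all concentrations.

Otherwise, proceed in this order.

1. Give live gels 30 minutes in 2 µM calcein-AM plus 4 µM ethidium homodimer-1, introducing 5 µg/mL Hoechst 33342 when 8 minutes remain. Check loading at your culture temperature, and capture transmitted light for dim bodies.
2. Trace bodies in calcein, requiring neither a nucleus nor a round outline. Add ethidium-positive dead cells, and mark any bodies apparent only in transmitted light.
3. Make one record per body. Count and size merged clusters separately as colonies.
4. Find DNA on its own and match pieces to their host bodies. Note fragment number and combined size, then classify the nucleus as intact, fragmented or undetectable. Keep undetectable cases, with size and shape entered as missing.
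5. Base detection limits on background and solvent controls at equal depths. Decide what is debris only after looking at exposed cells, so small nuclear pieces survive filtering.
6. Summarize each gel by total cells, proportion fragmented and f, the cells with undetectable nuclei over all cells. Your size and shape data represent just 1 − f, so present them together.

Test the output against blinded hand counts at every concentration. Solvent controls should have almost no undetectable nuclei. Scroll through complete stacks for overlooked nuclei, and image an exposed, dye-free gel for fungicide fluorescence.

Because dye efflux, poor uptake or quenching can mimic DNA loss, follow up with a different DNA stain on fixed gels. Remember also that calcein-positive cells may be unable to divide.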